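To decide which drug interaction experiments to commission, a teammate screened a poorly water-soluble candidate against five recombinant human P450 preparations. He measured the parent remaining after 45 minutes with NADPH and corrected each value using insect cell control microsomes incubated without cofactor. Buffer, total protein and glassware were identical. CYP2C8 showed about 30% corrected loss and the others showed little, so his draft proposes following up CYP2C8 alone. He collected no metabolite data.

This screen cannot yet justify selecting or dropping any enzyme. The correction assumes that the candidate is recovered equally well from six different preparations. For hydrophobic drugs, recovery can vary by tens of percentage points with no metabolism at all, however carefully protein and vessels are matched. That is enough to produce the whole CYP2C8 signal. A control with high background can also conceal an active enzyme.

He should replace the corrected figures with parent recoveries and state that the amount metabolized is unknown. Calling the 30% preliminary would not rescue it.

The rerun needs replicate tubes with and without NADPH for each enzyme preparation, a microsome-free blank, and non-expressing insect microsomes with NADPH to reveal host activity. He should sample from time zero onward. Within each pair, he should subtract parent remaining with NADPH from parent remaining without it, then express the difference as a percentage of starting parent. Where background or scatter is comparable to that difference, early linear metabolite formation should guide the interaction work.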